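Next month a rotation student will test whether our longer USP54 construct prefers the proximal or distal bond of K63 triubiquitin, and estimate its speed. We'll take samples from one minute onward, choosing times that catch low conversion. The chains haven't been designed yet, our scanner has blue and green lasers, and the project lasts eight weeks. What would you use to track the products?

Second cuts could obscure the first, but sampling at low conversion deals with that.

I'd think harder about the fact that tracking one end requires a dye in the live reaction. It is tempting to pick dyes for ease and color, yet they are also compounds that can inhibit an enzyme, and a bright, clean band gives no warning when they do.

With a blue laser and a short project, you might reach for tetracysteine labeling with FlAsH. That reagent happens to impair USP54, conceivably by binding cysteines that it needs. Your student would get a low rate, and might blame the extra length of the construct.

Use the green laser and TAMRA–maleimide. Design the proximal ubiquitin with a one-cysteine tail in place of its last glycine. Treat the purified trimer with 1.1 equivalents of dye for an hour at room temperature, add 5 mM DTT, and clean up by dialysis and size exclusion. Have the student begin with a Coomassie comparison of labeled and unlabeled chains, at 3 µM substrate and 300 nM enzyme, and base any change in enzyme concentration on the unlabeled lanes.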